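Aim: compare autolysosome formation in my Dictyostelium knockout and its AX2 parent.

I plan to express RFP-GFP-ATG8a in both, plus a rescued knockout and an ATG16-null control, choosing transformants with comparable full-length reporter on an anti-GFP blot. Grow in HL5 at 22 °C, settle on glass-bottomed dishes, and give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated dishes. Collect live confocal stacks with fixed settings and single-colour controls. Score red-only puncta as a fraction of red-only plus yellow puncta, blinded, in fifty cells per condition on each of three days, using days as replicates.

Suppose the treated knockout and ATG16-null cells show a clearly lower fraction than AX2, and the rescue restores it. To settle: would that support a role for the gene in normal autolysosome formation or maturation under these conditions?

A punctum looks red-only when GFP has been quenched or degraded while RFP still fluoresces. The obvious worry is that ammonium chloride raises lysosomal pH and could turn autolysosomes yellow. However, Dictyostelium lysosomes are unusually acidic and digest cargo quickly, so even the red signal can be hard to catch in untreated cells. Partial neutralisation can preserve RFP while leaving the more acid-sensitive GFP dim. If the treatment erased that distinction, AX2 would also lack red-only puncta, and you would not obtain the separation you describe.

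Red puncta might also arise without autophagy, through fluorescence from ingested HL5, channel imbalance or preferential GFP bleaching. Fixed settings and single-colour controls limit the optical problems, and the ATG16-null shows what the same treatment produces when autophagy is severely impaired. A clearly higher fraction in AX2 therefore argues against a general background. Comparable full-length reporter makes unequal expression an unlikely explanation, while the rescue argues against an unrelated defect in the clone.

Yellow puncta need not all be autophagosomes, because tagged ATG8a can collect in protein aggregates in autophagy mutants and enlarge your denominator. With expression matched, though, aggregates that appear on gene loss and disappear on rescue would most plausibly reflect impaired autophagic clearance. The red and yellow counts behind your fraction will already show which population moved.

Finally, the knockout might acidify its lysosomes poorly, or hold their pH less well against ammonium, while fusing them normally. The reporter cannot separate this from failed fusion or an earlier block, as the ATG16-null itself illustrates. That would undermine a specific claim about fusion, but acidification is part of maturation, an earlier block also reduces autolysosome formation, and you have restricted your claim to these conditions.

I would go ahead as planned. I am fairly confident that this pattern would support a role in normal autolysosome formation or maturation under these conditions, with little risk of misleading as you have worded it.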